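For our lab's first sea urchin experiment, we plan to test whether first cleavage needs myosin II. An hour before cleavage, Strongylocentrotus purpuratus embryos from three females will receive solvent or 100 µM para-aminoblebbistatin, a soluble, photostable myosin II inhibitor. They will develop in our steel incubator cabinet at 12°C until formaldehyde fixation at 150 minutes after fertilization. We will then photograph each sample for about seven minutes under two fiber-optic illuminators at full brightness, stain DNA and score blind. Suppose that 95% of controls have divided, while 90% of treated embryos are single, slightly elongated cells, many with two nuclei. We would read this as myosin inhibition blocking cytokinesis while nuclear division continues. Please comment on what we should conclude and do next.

Your reading depends on the drug acting as intended in cold seawater and on the scored embryos reflecting what happened before fixation.

The bright illumination is the first thing to consider. Ordinary blebbistatin is inactivated and becomes toxic under blue light, and strong lamps can warm a small dish beyond what this cold-water species tolerates. However, you are using a photostable derivative, development takes place inside a steel cabinet, and the embryos are fixed before the lamps come on. Seven minutes of light cannot change whether they divided, and the DNA stain is added afterward, so it cannot be bleached then either.

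Cold seawater might also reduce solubility or potency compared with warm culture medium. Your derivative is the soluble one, though, and inadequate exposure would tend to give normal cleavage, so it would not explain a 90% block.

A more serious alternative is that treated embryos are simply delayed or poisoned, which a single time point can conceal. From general knowledge of this species, first cleavage comes at roughly two hours at 12°C, so your margin is modest. But 95% division in controls shows that the timing and fertilization were adequate, and the two nuclei show that many treated embryos completed chromosome separation and rebuilt their nuclei. By then a normal embryo would be deeply furrowed or divided. General arrest would mostly leave one nucleus or condensed chromosomes. Adding the drug well after fertilization also excludes an effect on sperm entry.

An off-target action remains possible with any single inhibitor, but a binucleate cell without a completed furrow is just what loss of contractile ring force predicts, and nothing here points elsewhere. Slight elongation is compatible with that, since inhibition need not abolish every shape change.

Go ahead as planned, scoring blind and reporting the proportions of divided and binucleate embryos for each female. With those results, you can conclude with good confidence that myosin II inhibition blocks first cytokinesis while nuclear division continues.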